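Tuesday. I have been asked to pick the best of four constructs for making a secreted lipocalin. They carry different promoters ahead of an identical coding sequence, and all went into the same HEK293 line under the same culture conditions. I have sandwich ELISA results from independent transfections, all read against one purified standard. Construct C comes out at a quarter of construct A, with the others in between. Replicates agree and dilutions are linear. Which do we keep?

These signals come from protein being caught by one antibody and then recognized by another, so they reflect both its amount and its detectability once captured. If I were comparing different protein variants, detectability could differ severalfold despite matching antibody affinities, and I would need a standard for each. But only the promoters differ here. Every construct makes the same protein in the same host and process, so one standard serves them all. I will average the in-range, dilution-corrected readings, report the spread between transfections, and recommend construct A.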